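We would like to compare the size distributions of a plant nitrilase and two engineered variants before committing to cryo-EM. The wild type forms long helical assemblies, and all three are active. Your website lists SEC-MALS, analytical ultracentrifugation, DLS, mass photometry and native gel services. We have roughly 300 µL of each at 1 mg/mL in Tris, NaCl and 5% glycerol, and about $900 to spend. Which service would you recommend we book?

We recommend sedimentation velocity analytical ultracentrifugation. It resolves small oligomers and long assemblies in solution, with no column to trap or shear the helices.

1. Request a quote for all three proteins in one run, including analysis, to confirm that it fits your $900.
2. Allow about 400 µL each at 0.3 to 0.5 mg/mL, aiming for an absorbance of 0.5 to 1 at 280 nm. This leaves at least 100 µL of each stock.
3. Send about 10 mL of matched buffer and its exact recipe. Your 5% glycerol is acceptable with density and viscosity corrections.
4. Mention the helices when booking, so that the run starts slowly enough to capture them. Avoid filtering or hard spinning beforehand, which can remove the longest ones.

You will get sedimentation coefficient distributions showing whether the variants shift toward smaller species, though not exact filament lengths. Keep the concentrations equal, since assembly may depend on them.

If the quote is too high, DLS is an inexpensive way to spot large differences, although the biggest particles dominate its signal. SEC-MALS or mass photometry becomes the better choice if the variants prove to be small, discrete oligomers. Native gels would probably exclude the helices, so an active variant altered at a helix contact could give the same bands as wild type without forming long assemblies.

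Save 10 µL of each for negative stain EM, which will show whether the large species are ordered enough to justify cryo-EM.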